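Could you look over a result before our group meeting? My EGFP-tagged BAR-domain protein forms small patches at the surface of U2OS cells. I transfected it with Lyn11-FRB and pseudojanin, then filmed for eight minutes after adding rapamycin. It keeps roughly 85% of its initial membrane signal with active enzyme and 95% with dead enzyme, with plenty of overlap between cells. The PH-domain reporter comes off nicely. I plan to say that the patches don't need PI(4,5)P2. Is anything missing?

Yes, you need cells without Lyn11-FRB. That construct might have displaced much of your protein before filming began, perhaps sparing only the most tightly bound patches. Both of your groups contain it, and dividing by the first frame erases any earlier loss. Nobody knows how common this is, so test it directly.

First, prepare wells with your protein only, protein plus anchor, all three constructs, and free EGFP. Keep DNA totals, expression and imaging time comparable. Leave out the PH reporter, which can also displace proteins.

Next, measure mean membrane intensity M and cytosolic intensity C without rapamycin. Plot 100 × M/(M + C) with no rescaling, and inspect the patches. If the anchor moves your protein toward the EGFP value, try less anchor or another tether, then verify that localization recovers and rapamycin still releases the reporter.

Finally, give anchor-free cells constitutively active 5-phosphatase IV for around 14 hours, comparing them with inactive enzyme and protein alone. A PI(4,5)P2 probe should detach while a phosphatidylserine probe stays. If only the active enzyme reduces your patches, that favors a lipid requirement, though it doesn't prove direct binding.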